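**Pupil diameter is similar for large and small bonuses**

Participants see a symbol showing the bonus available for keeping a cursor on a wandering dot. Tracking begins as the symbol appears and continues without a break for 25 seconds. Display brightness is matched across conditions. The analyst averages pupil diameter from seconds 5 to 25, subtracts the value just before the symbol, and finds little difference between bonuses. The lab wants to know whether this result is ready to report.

Yes, keep the baseline-corrected mean. Averages can miss effort when people wait for a predictable target and prepare just before it, leaving the sluggish pupil too little time to change size. That situation calls for fitting dilation rate from about 700 ms before the target to 300 ms after it.

Here, work starts with the symbol and is continuous. The pupil has had five seconds to respond before averaging begins, so a sustained difference has had time to show. Compare the means within participants and report the difference with its confidence interval.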